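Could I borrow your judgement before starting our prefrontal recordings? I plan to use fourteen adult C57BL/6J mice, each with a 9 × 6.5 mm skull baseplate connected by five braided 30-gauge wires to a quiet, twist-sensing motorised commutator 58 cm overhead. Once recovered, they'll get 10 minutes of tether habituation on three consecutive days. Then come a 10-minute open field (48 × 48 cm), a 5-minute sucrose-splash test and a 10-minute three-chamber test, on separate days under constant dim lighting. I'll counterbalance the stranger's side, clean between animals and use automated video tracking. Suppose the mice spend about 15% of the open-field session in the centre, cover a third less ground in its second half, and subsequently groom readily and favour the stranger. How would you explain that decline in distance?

Let's begin with what changes over those ten minutes. A mouse enters an unfamiliar arena, explores vigorously, and slows as the novelty fades. The earlier sessions accustom it to the tether, but the open field is still new, and a one-third drop between halves is an ordinary size for that process.

We should ask whether the tether could produce the same decline. Five 30-gauge wires of this length weigh roughly 2 g with insulation, and the commutator carries part of that. The corners are about 34 cm from the centre, so reaching them takes about 67 cm of cable, a slack requirement we can check beforehand. A steady load would mostly lower movement throughout. To explain the decline, we need something that builds up, such as twist or fatigue. The motorised commutator removes twist as it develops, and ten minutes of voluntary walking with a light load is unlikely to exhaust a recovered, habituated mouse.

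Could mounting stress be making them freeze? We would then expect strong wall-hugging and long immobile spells, perhaps with poor grooming or social approach on later days. Around 15% centre time, ready grooming and a preference for the stranger all argue against substantial distress, although they don't prove that the tether has no effect on absolute values.

We would explain the decline as normal within-session habituation to a novel arena. Distance plotted minute by minute should fall early and then level off, with running speed during movement bouts largely preserved. We can go ahead with the recordings as planned.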